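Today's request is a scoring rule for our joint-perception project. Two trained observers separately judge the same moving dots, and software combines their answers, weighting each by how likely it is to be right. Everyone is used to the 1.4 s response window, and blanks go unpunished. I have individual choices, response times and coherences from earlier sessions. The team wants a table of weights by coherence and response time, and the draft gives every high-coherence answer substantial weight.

A familiar window can make people commit on steadily thinner evidence, even when blanks go unpunished. I therefore expect very few blanks and accuracy tapering to around chance at 1.4 s, including at high coherence. My weights, log[p/(1 − p)] for accuracy p, should then taper to about zero. An above-chance floor would let a late guess outvote a partner's informative answer. The effect hasn't appeared in every lab, so before fixing the table I'll check each observer's blank rate and fitted accuracy at 1.4 s for each coherence.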